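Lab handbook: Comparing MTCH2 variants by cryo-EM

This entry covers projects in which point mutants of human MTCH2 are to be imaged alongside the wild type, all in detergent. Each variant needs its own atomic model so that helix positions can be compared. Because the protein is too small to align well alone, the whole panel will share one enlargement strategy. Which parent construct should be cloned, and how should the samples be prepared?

The customary parent is a BRIL fusion, but even careful design leaves MTCH2 too blurred to model beside clear BRIL. A loop borrowed from UCP1 gives buildable maps for both wild-type and mutant protein.

1. Substitute UCP1 residues 198–218 for MTCH2 residues 203–222, because this supplies the epitope for nanobody pMb65. Include the supporting changes L199V, A200Y and T226A, whose necessity is unsettled.
2. Remove the first three residues of pMb65 and introduce V5R, A17P, P27A, K89E, Q123K and Q126P, so that NabFab recognizes it.
3. Use 2% undecyl maltoside to extract each variant and 0.07% to keep it soluble during purification.
4. Mix variant, pMb65, NabFab and anti-Fab nanobody at a molar ratio of 1:1.5:2:2.5 overnight at 4°C. The binders provide the mass for alignment.
5. Remove excess binders by size exclusion, then freeze at 3.4–5.9 mg/ml.
6. Apply global CTF refinement, reference-based motion correction, nonuniform refinement and target-masked local refinement, which concentrates the final alignment on MTCH2.

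Clone every mutant, and the wild-type reference, in this grafted background.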